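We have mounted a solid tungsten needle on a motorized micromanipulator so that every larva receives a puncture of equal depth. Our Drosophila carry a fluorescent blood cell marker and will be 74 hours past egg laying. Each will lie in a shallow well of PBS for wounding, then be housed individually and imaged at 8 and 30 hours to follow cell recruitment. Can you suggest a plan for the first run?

Fill the wells with mineral oil, covering the entry site. Controlling depth does not remove the larva's internal pressure, which regularly drives gut and fat body through punctures made in PBS. Oil keeps them inside. After withdrawing the needle, chill each animal in its oil on ice for ten minutes, then move it to food. Handle unwounded controls identically, and apply any bacterial coating before immersion. Evidence for oil is informal, so use your first run to count extrusions and next-day survivors on this rig, excluding larvae with protruding tissue.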